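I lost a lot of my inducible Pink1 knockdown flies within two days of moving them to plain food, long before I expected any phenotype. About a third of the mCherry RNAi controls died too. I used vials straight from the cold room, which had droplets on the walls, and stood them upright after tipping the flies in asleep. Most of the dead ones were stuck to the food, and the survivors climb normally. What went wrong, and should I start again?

They almost certainly got stuck in wet food while anesthetized. Cold vials collect condensation and slow recovery, and standing them upright dropped the sleeping flies onto the wettest surface. The dead controls and normally climbing survivors both fit a handling loss.

I'd restart for any lifespan or climbing data you intend to report, because losing that many may have selected for hardier flies, perhaps unequally between genotypes. Keep the survivors as a pilot for when the phenotype appears, and don't count these deaths as a Pink1 effect.

For the next batch:

1. Warm the vials to room temperature for a couple of hours, and wipe away any remaining droplets.
2. Keep anesthesia to a few minutes, lay each vial on its side and put the flies on the dry wall. Stand it up once they are all walking.
3. Better still, sort them a day or two earlier and tip them onto plain food awake.
4. House about 20 per vial, flip every two or three days, and leave at least 24 hours between CO2 and climbing tests.

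Count deaths the next morning and at 48 hours, when you should see almost none. If flies still die in dry vials, try a fresh food batch when both genotypes are affected. If only the knockdowns die, check whether the RNAi is leaking during development.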